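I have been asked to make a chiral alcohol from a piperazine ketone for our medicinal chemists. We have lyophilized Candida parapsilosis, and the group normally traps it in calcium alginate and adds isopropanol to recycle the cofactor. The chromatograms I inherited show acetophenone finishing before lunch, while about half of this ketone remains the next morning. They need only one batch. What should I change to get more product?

I should gel the beads with zinc chloride and keep a matched calcium batch as my control. The gelling ion affects catalysis, and fresh zinc beads can take a slow ketone substantially further. Acetophenone would hide that, because it finishes either way.

My instinct says zinc will poison the cells, but this yeast's carbonyl reductase is a zinc enzyme that also regenerates NADH from isopropanol, so viability may hardly matter. That explanation is untested. Neither the amine nor a long cure rules zinc out, and its faster decline on reuse costs me nothing here.

For each batch, I'll dissolve 0.8 g sodium alginate in 40 mL water at 50 °C, cool it, and stir for an hour with 4 g cells in 20 mL water. I'll drip 1.5–2 mm beads into chilled 2% w/v zinc or calcium chloride, cure for 12 hours, and wash three times with 50 mM Tris, pH 7.5.

I'll shake 0.3 g beads per mL of 25 mM Tris, pH 7.0, with 10 mM ketone and 4% v/v isopropanol at 30 °C. Since the evidence covers one strain, I'll check conversion at 2, 4, 8 and 24 hours, plus enantiomeric excess, before scaling up.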